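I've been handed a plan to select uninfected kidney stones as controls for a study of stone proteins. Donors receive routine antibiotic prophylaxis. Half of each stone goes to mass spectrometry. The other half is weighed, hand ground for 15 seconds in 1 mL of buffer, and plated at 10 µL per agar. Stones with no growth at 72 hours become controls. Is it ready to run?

The selection depends on finding nothing in material that has been only partly opened. A step can look complete while the sheltered portion remains untouched. Protein purifiers meet this when they add a wall-digesting enzyme to intact bacteria: poorly accessible wall probably survives, and it works better to digest after the cells are broken.

For me, the untouched portion would be the interior of the larger grains. Bacteria probably stay there while I pipette the liquid around them. It takes about 100 released CFU in the tube to average one colony, so lightly colonized stones could enter my control group and blur any protein differences due to infection.

I want the homogenization changed before we classify anything. Positive stones can lie so near the plating limit that brief grinding turns them negative. I couldn't have assumed that harsher treatment would spare the cells, but one short bead beating appears to give a net gain. I'll use a reinforced tube, metal beads and 1 mL of buffer, running once for 15 seconds at about 8,000 rpm. I'll identify any growth, however sparse, and label the remaining stones only as culture-negative.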